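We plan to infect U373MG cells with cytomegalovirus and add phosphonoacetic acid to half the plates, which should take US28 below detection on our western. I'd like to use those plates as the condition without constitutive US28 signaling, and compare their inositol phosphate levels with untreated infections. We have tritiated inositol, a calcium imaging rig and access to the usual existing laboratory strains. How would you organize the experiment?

Your drug-treated plates will still contain the US28 gene. Blocking replication lowers its expression, and in these cells most of the inositol phosphate signal remains even when the protein is essentially undetectable. Nobody knows why so little receptor does so much, but those plates cannot serve as your inactive condition. Comparing them only with untreated plates would make US28 look unimportant.

1. Obtain an existing US28 deletion strain and its matching parent. Deletion brings the signal to background.

2. Run each with and without phosphonoacetic acid, keeping infection and handling matched. The drug affects other viral genes too, so the treated parent needs a treated null beside it.

3. Label all four groups with tritiated myo-inositol. Let inositol phosphates accumulate for three hours in 20 mM lithium chloride, then express their counts as a fraction of total incorporated label.

4. Blot parallel plates at several exposures. This documents how far the protein fell, but don't convert band intensity into activity, as that can underestimate it about fivefold or more.

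5. Confirm that the untreated parent signals above the untreated deletion strain. You need that gap before any reduction can be interpreted.

6. Subtract the corresponding null from each parent reading. The fraction of activity remaining is (treated parent − treated null) / (untreated parent − untreated null).

Don't substitute calcium imaging for this assay. In these cells, US28 gives no detectable chemokine-triggered calcium release even while its inositol phosphate signal is strong, so a flat trace would not show that you had switched it off.

A reduction is sufficient for this readout only if the treated cells match their null. Expect yours to sit well above it. Describe them as having low US28 protein with continued signaling, and use the deletion strain as your condition without US28 activity.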